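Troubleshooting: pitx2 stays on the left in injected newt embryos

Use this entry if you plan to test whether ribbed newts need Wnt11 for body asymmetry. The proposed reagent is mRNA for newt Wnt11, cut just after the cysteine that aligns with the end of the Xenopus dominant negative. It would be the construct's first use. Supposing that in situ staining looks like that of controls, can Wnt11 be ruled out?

Build a second truncation, 12 residues shorter, and compare the two before interpreting the staining. In Xenopus mRNA injections, that change turns weak human WNT11 into an effective inhibitor, yet weakens frog Wnt11b. The best newt endpoint is unsettled, and if the newt protein resembles the human one, normal staining could simply reflect poor inhibition.

Keep native endings and inject equal doses, alongside full-length newt Wnt11, a delivery control and any established inhibitor. Score pitx2 as left, right, bilateral or absent. In Xenopus, excess Wnt11 mainly produces bilateral expression, while the leading defect from inhibition is absence. Use your full-length group to see whether the score also separates these effects in newts.

Retain the aligned construct if it inhibits clearly and at least as well. If the shorter one is better, adopt it and attempt rescue with graded amounts of full-length mRNA, since excess itself causes defects. If both are weak, keep Wnt11 as a candidate, check abundance by western blot, and move to a higher dose, another endpoint or a knockdown.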